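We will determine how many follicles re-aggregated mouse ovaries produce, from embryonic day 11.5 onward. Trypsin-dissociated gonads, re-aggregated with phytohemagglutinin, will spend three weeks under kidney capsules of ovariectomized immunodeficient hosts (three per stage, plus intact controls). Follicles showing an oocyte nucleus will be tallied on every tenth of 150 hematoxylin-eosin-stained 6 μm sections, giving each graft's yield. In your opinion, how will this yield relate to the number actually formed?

What earns a tally mark here is an oocyte nucleus cut by one of 15 sections, spaced 60 μm apart. With nuclei roughly 10 to 20 μm across, each is recognizable in about two to four consecutive sections. We therefore catch roughly 20 to 40% of them, favoring larger oocytes, and never count one twice.

Could extra somatic growth in younger grafts spread the oocytes so thinly that we miss them? Spacing doesn't change any nucleus's chance of meeting a sampled section, provided our 900 μm series spans the graft. We might miss two or three follicles altogether, but hardly fifty. A graft that formed none would show somatic tissue without follicles in the intervening sections too.

Then we have timing. We see only survivors at three weeks, and follicles that formed and died leave little countable trace. Early oocyte loss is normally substantial, and it needn't be equal across stages or between re-aggregated and intact grafts.

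So we expect the raw yield to fall well below the number formed, at roughly a fifth to two fifths of the follicles still present. It is a useful index for large stage differences, but multiplying by ten would overestimate survivors roughly two- to fourfold. For totals, we should start sampling at a random section and multiply each follicle class by ten and by 6/(6 + nuclear diameter in μm), checking every section of apparently empty grafts. We then report the result as follicles surviving at three weeks.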